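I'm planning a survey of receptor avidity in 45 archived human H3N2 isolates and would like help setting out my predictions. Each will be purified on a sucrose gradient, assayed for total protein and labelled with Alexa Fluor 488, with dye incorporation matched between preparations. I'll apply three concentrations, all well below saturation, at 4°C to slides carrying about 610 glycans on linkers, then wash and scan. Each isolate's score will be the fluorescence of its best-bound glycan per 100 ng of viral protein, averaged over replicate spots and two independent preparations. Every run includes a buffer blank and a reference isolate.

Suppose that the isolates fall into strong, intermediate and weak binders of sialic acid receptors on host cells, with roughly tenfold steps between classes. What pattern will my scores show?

The signal begins as virions in a gradient band. Some host vesicles travel with them, adding protein and taking up dye without binding sialic acid, which lowers the score. Merging adjacent classes would require purity to differ nearly tenfold, whereas roughly twofold is more plausible. Matched labelling keeps brightness per unit protein comparable, and free dye leaves in the wash.

On the slide, virions either attach or remain in solution. Neuraminidase could remove their receptors, but it is slowed at 4°C and cleaves α2,6 linkages relatively poorly. Below saturation, attachment reflects avidity, although washing preferentially removes weak binders and may stretch the lowest step.

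The remaining question is whether printed glycans represent cellular receptors. An isolate would be misplaced if even its best ligand among 610 understated its relative cell binding about tenfold. That could happen for an occasional specialist in long, branched chains, but such arrays include varied α2,6 structures, and taking each isolate's best glycan accommodates differing preferences.

The scores should therefore form three groups in the same order as host-cell binding, with signals rising roughly in proportion to concentration. The gaps should be large, though not necessarily exactly tenfold, and the weakest binders may approach the blank at the lowest concentration.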